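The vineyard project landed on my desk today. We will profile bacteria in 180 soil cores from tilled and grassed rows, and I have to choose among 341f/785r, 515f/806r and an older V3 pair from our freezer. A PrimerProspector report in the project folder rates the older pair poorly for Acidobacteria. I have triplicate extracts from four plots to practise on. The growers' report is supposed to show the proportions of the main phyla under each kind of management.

What would I actually expect from that older pair? It is tempting to write "too few Acidobacteria", but too many is also possible. Their read share divided by their starting share equals their fold amplification divided by the community's average. The report knows neither which lineages live under these vines nor what they compete against. If my check asks only whether Acidobacteria went missing, an inflated result will pass as a success.

So all three pairs stay in for now. At the computer, I will rerun the weighted scores on a current database and add simple mismatch totals. There is some slight evidence that the totals anticipate reads better, and I can check that here.

At the bench, all twelve extracts get sequenced with each pair, using the polymerase, annealing temperatures and cycle numbers intended for the cores.

The decision rests mainly on qPCR of the same twelve tubes. I need assays for Acidobacteria, Actinobacteria, Alphaproteobacteria, Bacteroidetes and anything else abundant or flagged, plus two for all bacteria. Each gets a plasmid dilution series, an efficiency check and a melt curve. Group copies over bacterial copies gives my reference share.

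For each pair, I will plot read share over reference share, with a line at one and the replicate spread showing. Points clearly above the line are as much a fault as points below it, and may explain them. A Spearman correlation across groups will show whether the ordering survives.

If the V3-spanning products show extra peaks, I will classify their reads before cutting anything away. The short ones could be Alphaproteobacteria.

The winner should combine close qPCR agreement, good richness after subsampling to equal depth, tight replicates, and little vine plastid or mitochondrial DNA. I will reserve some extract for shotgun sequencing in case a group assay is itself misleading. If we later raise the annealing temperature, I must recheck, because predicted gaps could then matter more.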